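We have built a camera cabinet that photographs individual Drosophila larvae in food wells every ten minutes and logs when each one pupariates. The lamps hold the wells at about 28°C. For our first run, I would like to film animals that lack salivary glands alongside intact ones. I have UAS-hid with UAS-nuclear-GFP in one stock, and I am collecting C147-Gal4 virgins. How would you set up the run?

Replace C147-Gal4 with a GawB-derived hsp70-Gal4, and never heat-shock it. Uninduced, this driver is active in the salivary glands throughout larval life, so hid removes them while allowing pupariation. With C147, as with AB1, T155 or 34B, expect no surviving larvae to film, probably because hid also reaches vital tissues.

Next, cool the cabinet to 25°C, measured in a food well with the lamps running. Every well must stay below 30°C, since heat stress can switch Gal4 on throughout the body.

Fill the wells with fresh paste made from roughly equal parts dry yeast and water, and keep it moist. Glandless larvae are thought to lubricate their food poorly.

Before filming, rear a reporter-only cross in the cabinet and check that GFP is confined to the glands in each instar. Then cross to your hid stock and confirm that the glands are undetectable.

Survival and developmental delay are not established, so use a pilot to choose the recording length. Divide the number of puparia you need by the lower confidence limit of the fraction pupariating, and load at least that many hatchlings.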